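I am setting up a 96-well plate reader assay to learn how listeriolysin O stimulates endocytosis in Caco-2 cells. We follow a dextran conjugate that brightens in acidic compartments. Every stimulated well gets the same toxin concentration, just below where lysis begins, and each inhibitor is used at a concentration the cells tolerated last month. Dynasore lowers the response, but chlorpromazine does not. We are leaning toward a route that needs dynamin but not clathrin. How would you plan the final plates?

Repeat the comparison at lower toxin doses, and measure permeabilization in wells that receive toxin and inhibitor together. Two treatments that are harmless separately can be damaging in combination, and your toxin dose leaves little margin. Extra injury could drive repair-associated uptake that replaces the signal chlorpromazine removed. A whole-well reading cannot distinguish the two. The evidence comes from pneumolysin in glial cultures and the mechanism is unproven, so these plates must establish whether it happens in Caco-2 cells.

1. Lay out your present dose and one half, one quarter and one eighth of it. At each dose, include vehicle, inhibitor, toxin and the combination, for both drugs.
2. Image identically treated wells with propidium iodide and a total nuclear stain during the uptake window. Divide positive nuclei by all nuclei, and watch for cell loss. Last month's tolerance test cannot substitute for this measurement.
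3. Accept a dose only if toxin measurably stimulates uptake, permeabilization remains below about 5%, and the drug adds no damage. If the drug sensitizes cells, reduce the toxin and compare at matched cytotoxicity. Replace the drug if no dose works.
4. For accepted doses, divide each blank-corrected trace by its first reading. Divide the toxin trace by the vehicle trace, and the combination trace by the inhibitor-only trace. Compare the areas under these curves within each plate.
5. Verify drug activity with transferrin. Then try an unrelated perturbation, such as clathrin knockdown, with the same damage measurements.

Should chlorpromazine work in intact cells and fail only where damage climbs, drop the damaging doses from your argument. Should several validated clathrin perturbations fail across doses without added injury, your proposed route becomes credible for dextran. For now, you can say only that chlorpromazine did not reduce the signal at the concentration tested.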